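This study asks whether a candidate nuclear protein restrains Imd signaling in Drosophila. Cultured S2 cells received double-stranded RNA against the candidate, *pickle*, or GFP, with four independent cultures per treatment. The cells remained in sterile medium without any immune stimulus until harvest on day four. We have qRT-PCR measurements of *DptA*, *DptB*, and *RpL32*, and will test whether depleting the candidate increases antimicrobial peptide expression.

Diptericins will be the primary readout. They can miss a lost negative regulator six hours after heavy *Providencia rettgeri* infection, when *Attacin D* is preferable and Toll input can mask effects on shared targets. Our cells were unstimulated, so Diptericins are far from full induction and need no replacement.

We will normalize each to *RpL32*, compare ΔCt values across independent cultures, and report 2^(−ΔΔCt) relative to GFP treatment. An increase will support restraint of basal signaling. Readout performance varies among labs, so we will confirm that *pickle* depletion raises both transcripts.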